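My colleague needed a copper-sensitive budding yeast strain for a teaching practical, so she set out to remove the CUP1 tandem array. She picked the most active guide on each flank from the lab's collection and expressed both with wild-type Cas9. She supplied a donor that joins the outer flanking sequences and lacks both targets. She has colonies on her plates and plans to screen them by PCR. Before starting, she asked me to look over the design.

Her choice of guides is sound, and she should carry on.

Two highly active guides around a yeast array deserve a second look when Cas9-D10A is being used to add repeats. That process depends on nicks breaking replication forks, which then restart out of register. Two strong nicks can give less than their summed gains or fail altogether, so one pairs a strong nick with a weaker one.

She, however, is using wild-type Cas9 and a deletion donor. She wants double-strand breaks followed by repair that discards the array, and nothing depends on forks adding repeats. Efficient cutting helps her, partly because it selects against unedited cells. Weakening a guide would offer no expected benefit.

She should streak colonies to purity, amplify across the new junction, and sequence that product. She should also confirm that an internal CUP1 amplicon is absent, using the parent as a positive control and an unrelated locus to check DNA quality. After removing the Cas9 plasmid, she can verify copper sensitivity beside the parent.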